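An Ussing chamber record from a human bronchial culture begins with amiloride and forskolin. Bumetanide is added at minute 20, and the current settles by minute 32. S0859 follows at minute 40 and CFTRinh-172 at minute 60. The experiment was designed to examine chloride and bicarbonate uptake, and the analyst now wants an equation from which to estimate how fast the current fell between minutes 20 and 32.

Fit a plain exponential once bumetanide has mixed. Suppose that, with chloride loading inhibited, current approaches its plateau I∞ at a rate proportional to the remaining gap:

dI/dt = −(I − I∞)/τ.

Integration gives I(t) = I∞ + A·exp(−t/τ), where A is the initial gap.

After S0859, the measured current can contain an extra transient term, attributed to calcium-activated chloride channels, which must be excluded or removed before fitting. Here S0859 arrives eight minutes after the window closes, so that term is zero. The equation applies directly, with τ including drug access.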